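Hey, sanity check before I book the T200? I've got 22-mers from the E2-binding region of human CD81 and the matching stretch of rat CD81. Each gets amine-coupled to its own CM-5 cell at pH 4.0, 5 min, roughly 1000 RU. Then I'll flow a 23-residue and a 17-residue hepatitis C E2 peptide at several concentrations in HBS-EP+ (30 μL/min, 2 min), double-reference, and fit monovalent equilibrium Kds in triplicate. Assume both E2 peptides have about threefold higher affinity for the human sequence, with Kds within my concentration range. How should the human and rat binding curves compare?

I'm thinking about what this method assumes, since it was built around proteins: enough mass to detect, and spare amines away from the binding site. Mass is fine, because 1000 RU of a 22-mer gives theoretical maxima of roughly 1050 and 770 RU for the two analytes. Short peptides have few amines, so coupling may block some molecules, but that mainly lowers the plateau. Even 10% activity leaves ample signal, and equilibrium Kd doesn't depend on the active fraction.

Could nonspecific sticking imitate binding? The salt and surfactant in HBS-EP+ suppress it, and double referencing removes bulk shifts and most dextran binding. Sticking to the immobilised peptide would survive subtraction, but it would need to rival the specific signal to erase a threefold difference. With Kds inside the tested range, I'd expect at most a minor, roughly linear background.

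I'd book it. For both E2 peptides, the human curve should sit about threefold, or half a log unit, to the left of the rat curve. At the human Kd, I expect 50% occupancy on human and 25% on rat. I'd confirm that injections level off within two minutes and normalise each curve to its own fitted Rmax, since raw heights also reflect coupling.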